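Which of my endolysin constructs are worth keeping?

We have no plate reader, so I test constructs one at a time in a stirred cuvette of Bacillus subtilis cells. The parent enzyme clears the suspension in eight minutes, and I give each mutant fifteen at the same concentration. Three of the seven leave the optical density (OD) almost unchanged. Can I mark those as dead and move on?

These traces arise as bursting cells stop scattering light. A weakened enzyme can leave them flat for over an hour, then lyse rapidly and eventually kill about as well as its parent. Fifteen minutes cannot exclude that.

Follow parallel cuvettes, including one without enzyme, for at least three hours. That duration rests on limited evidence, so extend unfinished curves. Correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with plateaus A1 and A2, midpoint t0 and width τ. Report lag, t0 − 2τ, separately from maximal rate, (A1 − A2)/(4τ).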